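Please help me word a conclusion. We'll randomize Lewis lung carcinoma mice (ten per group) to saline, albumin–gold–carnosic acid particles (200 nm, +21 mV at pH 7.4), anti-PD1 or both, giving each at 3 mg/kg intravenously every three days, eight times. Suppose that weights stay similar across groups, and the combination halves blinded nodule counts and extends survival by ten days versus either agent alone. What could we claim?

Positively charged particles can bind and damage red cell membranes, but plasma proteins rapidly coat them and mask much of that charge. Your dose is about 60 µg per mouse, or roughly 40 µg/ml of blood before clearance. With moderately charged, albumin-based particles, haemolysis sufficient to distort the comparison is unlikely, and the particle-only group shares the exposure anyway.

Assuming statistical support, you could write: “In mice bearing Lewis lung carcinoma, albumin–gold–carnosic acid particles combined with anti-PD1 halved tumour nodule counts and extended survival by ten days compared with either treatment alone, with no detectable effect on body weight.” Include confidence intervals and the log-rank survival comparisons.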